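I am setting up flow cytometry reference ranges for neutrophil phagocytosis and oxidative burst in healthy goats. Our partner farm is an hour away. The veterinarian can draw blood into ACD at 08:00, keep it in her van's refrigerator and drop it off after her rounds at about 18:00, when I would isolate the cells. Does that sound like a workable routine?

Send the blood ahead by courier and start isolation within three hours of the first draw. Subtract travel, packing, handover and a margin from those hours to find your bleeding time. Cold and ACD do not stop neutrophil apoptosis: in cattle, expect about a fifth to be dead or dying by six hours and a third or more by twelve. Your ranges could end up describing storage damage. The cattle evidence is thin and goats need their own validation, so compare paired tubes, fresh and at your longest delay, using annexin V and propidium iodide.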